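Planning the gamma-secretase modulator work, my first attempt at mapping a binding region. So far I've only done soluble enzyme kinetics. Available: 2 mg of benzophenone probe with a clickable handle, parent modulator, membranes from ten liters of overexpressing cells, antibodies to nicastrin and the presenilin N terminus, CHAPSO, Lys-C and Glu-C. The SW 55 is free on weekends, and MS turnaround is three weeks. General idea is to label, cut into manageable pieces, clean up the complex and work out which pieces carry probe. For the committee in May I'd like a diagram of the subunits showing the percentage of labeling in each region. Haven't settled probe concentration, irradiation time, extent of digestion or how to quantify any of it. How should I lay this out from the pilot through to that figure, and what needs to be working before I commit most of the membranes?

I'd identify the labeled subunit first, then map within it, and change your order to label, purify, then digest. A cut complex may shed labeled pieces in detergent while still sedimenting normally, so cleaning it up afterwards could leave your percentages describing only what stayed attached.

Pilot with about 5% of the membranes. Confirm that the probe still shifts Aβ42 production, then try 0.03 to 3 µM on 100 to 200 µg of membrane protein, irradiating at 365 nm on ice for 5, 15 and 30 minutes. Include no UV, no probe and a 50-fold excess of parent, solubility permitting. Click on a fluorophore, run unboiled samples and scan the gel. Take the mildest conditions giving clear competition. The presenilin N-terminal fragment is the likeliest target.

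Next, solubilize in 1% CHAPSO and immunoprecipitate the intact complex through nicastrin, checking that presenilin follows. Keep the SW 55 for a gradient if capture fails. Click, denature and digest with Lys-C and Glu-C separately, starting at 1:50 enzyme to protein and sampling at 2, 6 and 18 hours. Run the whole digest on Tricine gels and compare with predicted fragments. Your presenilin antibody will only identify pieces retaining its epitope.

Quantify by fluorescence, subtracting the competed sample and tracking label in every pellet and supernatant. Use MS for identification only, since hydrophobic adducts are recovered and ionized unevenly. If you must cut before a gradient, the complex may hold together, but check by running every fraction and the pellet beside the unfractionated digest. Identify competable bands wherever they sediment, since some may be other proteins, and sum each fragment's signal across fractions, correcting for the proportion loaded.

Commit the bulk once you have reproducible competition, a stable digest pattern, roughly 70 to 80% of the specific label accounted for, and pilot MS covering your candidate region. Even then, reserve a third of the membranes.

Send pilot MS samples by February and the main set by mid-March, leaving time for one repeat. For the figure, show each region's share of specific labeling in the undigested complex across three independent labelings, with an unassigned category. If fragment mapping stalls, percentages by subunit are still a solid committee result.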